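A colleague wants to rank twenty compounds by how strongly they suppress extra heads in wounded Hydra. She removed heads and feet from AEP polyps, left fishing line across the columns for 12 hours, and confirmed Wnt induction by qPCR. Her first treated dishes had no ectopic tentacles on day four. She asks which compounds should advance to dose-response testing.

None can be ranked yet, because AEP forms essentially no ectopic heads after this injury even without drugs. It induces Wnt genes just as the responsive strains Basel and 105 do, so the qPCR does not validate the screen. Repeat the surgery on vehicle-treated Basel and AEP together, and count ectopic tentacles at four days. Evidence on strains is limited, making this local check worthwhile. Then rescreen in the stock that responds, ranking compounds by their reduction from its vehicle baseline.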